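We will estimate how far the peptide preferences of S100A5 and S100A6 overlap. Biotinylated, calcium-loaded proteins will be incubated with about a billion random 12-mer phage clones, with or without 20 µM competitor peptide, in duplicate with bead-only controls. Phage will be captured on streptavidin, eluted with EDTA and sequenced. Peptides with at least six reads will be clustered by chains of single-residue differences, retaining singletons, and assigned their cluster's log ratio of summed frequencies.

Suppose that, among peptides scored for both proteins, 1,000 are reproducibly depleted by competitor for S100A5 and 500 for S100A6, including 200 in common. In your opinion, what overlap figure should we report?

I would first check whether pooling could blend peptides that behave differently. There are about 4 × 10^15 possible 12-mers, and each has 228 single-residue neighbours. With a billion clones, the chance that a given peptide has an independent neighbour is roughly 6 in 100,000, and lower among those passing your read cutoff. Library bias would have to raise that about a thousandfold to matter. Clusters should therefore be mostly singletons, or a parent with its sequencing errors, for which pooling is appropriate. Just count each such family once.

Sampling could also hide shared peptides, since a billion clones far exceed ordinary sequencing depth. You have removed most of that problem by considering only peptides scored for both proteins. Weak binders near the depletion threshold may still be missed for one protein, so the figure describes overlap at this assay's sensitivity.

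The union contains 1,000 + 500 − 200 = 1,300 peptides, so I would report about 15% overlap (200/1,300, the Jaccard index) among jointly scored, competitor-sensitive peptides. Give the directional figures alongside it: 20% of the S100A5 set and 40% of the S100A6 set are shared.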